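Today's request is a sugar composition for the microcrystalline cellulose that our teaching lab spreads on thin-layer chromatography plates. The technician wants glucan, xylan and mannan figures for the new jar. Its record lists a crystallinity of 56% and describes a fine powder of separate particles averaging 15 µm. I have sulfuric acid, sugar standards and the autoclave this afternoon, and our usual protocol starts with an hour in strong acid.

Is there any reason to depart from the hour? It can fall short with coarse, agglomerated microcrystalline grades, probably because acid is slow to get inside them. Glucose then reads low, which is why such grades call for ball-milling and a four-hour swell. Crystallinity wouldn't tell me either way. But this jar holds separate 15 µm particles, so there are no large agglomerates to penetrate. The ordinary hour is the right choice, and I'll use the powder without milling.

First I'll dry it and accurately weigh three portions of about 5 mg. Each gets 50 µL of 72% (w/w) sulfuric acid, mixed in until everything is wet. The tubes will stand at room temperature for one hour, with an occasional stir.

Then I'll carefully add 1.45 mL of water to each and autoclave for an hour at 121 °C. The sugar recovery standards go in the same load so that I can correct for what the hot acid destroys. Once the tubes are cool, I'll centrifuge them, glance at the bottoms for residue as always, and measure glucose, xylose and mannose in the supernatants.

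For each polymer, my spreadsheet needs 100 × concentration × hydrolysate volume × dilution factor × anhydro factor, divided by the product of dry mass and the standard's fractional recovery. With concentration in mg/mL and mass in mg, the volume is about 1.5 mL. The anhydro factor removes the water added during hydrolysis and is 0.90 for the two hexoses and 0.88 for xylose.

I'll leave the results on a dry-mass basis and add them up as my routine check, expecting close to 100%. The technician will get the three means, their spread and the total. This afternoon's autoclave slot will do.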